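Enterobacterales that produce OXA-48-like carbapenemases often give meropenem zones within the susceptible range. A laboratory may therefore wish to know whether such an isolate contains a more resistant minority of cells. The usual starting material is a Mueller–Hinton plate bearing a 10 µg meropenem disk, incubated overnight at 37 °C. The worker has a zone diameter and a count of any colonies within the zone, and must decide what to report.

A negative report at this stage would misclassify any isolate whose survivors have yet to form visible colonies. These can take until about 40 hours to appear, even within a large zone. A clear overnight zone is therefore undetermined.

Measure and photograph the plate at 18–20 hours, and base the susceptibility category on that diameter alone. Continue incubation to 40 hours and compare the plate with its image. Discrete colonies of the same species at either time constitute a positive screen, and their absence at 40 hours a negative one. Always state the reading time.

Drug decay is addressed by controls incubated equally long. A susceptible strain must retain a clear zone, or the run is repeated. A disk of 10 µg meropenem with 5 µg avibactam adds a further check, since suppression of the colonies implicates an avibactam-sensitive enzyme.

Neither the optimal duration nor the overnight miss rate is well established, and very rare subpopulations may go unseen. Firm conclusions require population analysis profiling and prompt comparison of colony and parent minimum inhibitory concentrations.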